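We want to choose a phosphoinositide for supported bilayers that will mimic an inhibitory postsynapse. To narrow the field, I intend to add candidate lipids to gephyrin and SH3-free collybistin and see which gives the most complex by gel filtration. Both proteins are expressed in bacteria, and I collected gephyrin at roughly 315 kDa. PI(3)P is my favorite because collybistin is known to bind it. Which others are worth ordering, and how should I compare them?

The amount of complex on these traces depends on which gephyrin peak you collected. Yours is the trimer, which gives none in buffer, even with SH3-free collybistin. Brain extract rescues trimers, but single phosphoinositides have not been shown to, so your screen could be blank throughout. Collect the higher oligomers around 1.2 MDa instead. They assemble unaided and respond further to lipid. Verify this first by testing both pools with and without Folch fraction I.

Prepare each candidate at 10 mol% in POPC, dissolved in buffer with 1% dodecyl maltoside (DDM). Incubate oligomers, collybistin and phosphoinositide, about 17 µM apiece, for 30 minutes on ice. Spin, then separate on Superose 6 in reducing pH 7.5 Tris, 150 mM NaCl and 0.01% DDM. Divide each void height by the POPC-only value, confirm both proteins by gel, and include single-protein micelle controls.

Order PI(3,4,5)P3, PI(3,4)P2 and PI(4,5)P2, which should roughly double the peak. Expect no gain from PI(3)P. The evidence is limited and comes from micelles, so recheck your winner on bilayers.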